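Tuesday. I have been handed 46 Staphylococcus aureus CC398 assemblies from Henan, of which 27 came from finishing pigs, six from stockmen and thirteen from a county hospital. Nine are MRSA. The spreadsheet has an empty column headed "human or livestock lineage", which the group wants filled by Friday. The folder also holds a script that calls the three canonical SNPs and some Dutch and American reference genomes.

If I simply ran the script, I would probably label many pig-adapted isolates human, and someone would conclude that the stockmen had recently infected the herd. The SNPs recognise the Western livestock lineage. China has its own animal clade, pig MRSA included, which types as human. Cutting a tree into two halves would repeat the mistake.

So what I most need is missing from this folder: Chinese animal genomes. I'll fetch those, including the susceptible isolates that make up most of the regional clade, along with regional worker and patient genomes. They go into a core-genome tree with ours and the international references, with recombination masked. The script's only job is to locate the classic livestock clade.

Next I'll mark host, SCCmec, resistance genes, scn, chp and sak on every branch. My column needs four possible answers, based on supported clades. Livestock SNPs, usually with tet(M), mean classic livestock. Human SNPs in an animal cluster without a complete immune evasion cluster mean regional livestock. There I'd look for tet(L), erm(B) and aac(6')-aph(2''), perhaps fexA, and SCCmec partly resembling type IX. Human SNPs in a human cluster, generally with immune evasion genes, mean human-associated, and the hospital MRSA will probably have truncated type V. The rest I'll call unresolved.

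For local markers I must request wider farm and hospital collections from matching years. A gene qualifies at 70% or more of both isolates and sequence types in one setting and under 30% of both in the other. Counting types limits one clone's influence, though CC9 may still shape the farm list.

Finally, do hosts and genes agree across each clade? I won't let one gene decide. Published farm sampling is thin, so our herds could yet prove classic. If a patient falls in the regional clade, I'll write "livestock-associated ancestry" without claiming animal contact.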